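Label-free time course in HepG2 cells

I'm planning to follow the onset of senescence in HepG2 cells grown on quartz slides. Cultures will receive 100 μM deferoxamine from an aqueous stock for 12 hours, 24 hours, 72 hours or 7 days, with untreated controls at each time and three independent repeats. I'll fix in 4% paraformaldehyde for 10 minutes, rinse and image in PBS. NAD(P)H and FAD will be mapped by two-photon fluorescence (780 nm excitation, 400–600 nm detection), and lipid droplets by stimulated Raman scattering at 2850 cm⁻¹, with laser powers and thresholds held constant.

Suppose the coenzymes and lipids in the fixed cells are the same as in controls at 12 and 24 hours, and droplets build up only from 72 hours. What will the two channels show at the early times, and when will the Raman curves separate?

At 12 and 24 hours, treated cells should match their controls in both the fluorescence and Raman channels, within the scatter between repeats. The Raman curves will first separate at 72 hours, with more droplet signal in treated cells, and the gap should be wider at 7 days if accumulation continues. Your sampling will place the onset somewhere between 24 and 72 hours.

With powers and thresholds fixed, unchanged coenzymes and lipids give unchanged signals unless the treatment adds a signal of its own. Since only treated cells receive deferoxamine, it is reasonable to ask whether the drug could do that. It has no extended conjugated system to fluoresce under 780 nm two-photon excitation, and its iron complex, although coloured, is essentially nonfluorescent.

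Deferoxamine does contain CH₂ groups that vibrate near 2850 cm⁻¹, but the amounts are far too small. At 100 μM it supplies roughly 2 mM of CH₂ groups, whereas a lipid droplet contains roughly 40–50 M, about twenty thousand times more. Even a hundredfold accumulation inside cells would give under 1% of a droplet's signal. The drug is also water soluble, so it will not concentrate in droplets, and fixation and rinsing will remove much of it before imaging.

You can therefore read the overlapping early measurements as no detectable change, and the Raman increase from 72 hours as lipid droplet accumulation.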